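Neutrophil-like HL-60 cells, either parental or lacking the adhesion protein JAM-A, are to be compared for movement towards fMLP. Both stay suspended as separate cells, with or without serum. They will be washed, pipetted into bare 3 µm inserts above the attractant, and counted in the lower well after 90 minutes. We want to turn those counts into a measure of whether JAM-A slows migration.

A lower-well count arises as the number of cells loaded, N, multiplied by the probability of crossing. Suppose a fraction f of the cells is held in junctions and crosses with probability j, while free cells cross with probability s. Then:

Expected count = N × [f × j + (1 − f) × s].

In adherent cells that build junctions, trypsinisation or sparse seeding pushes f towards zero, so controls lose their restraint and resemble knockouts. Such cells need to be seeded densely and starved on the membrane before meeting attractant.

These HL-60 cells, however, live separately in suspension and will cross a bare filter. Their f is already essentially zero, so handling removes no junctions and settling would restore none. The count reduces to N × s, and immediate loading is correct.

Load equal viable numbers as planned, including wells without fMLP to show background movement. Estimate s as cells recovered divided by cells loaded, then divide the knockout value by the parental value within each experiment. A ratio reproducibly above one indicates that JAM-A limits the passage of individual cells.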